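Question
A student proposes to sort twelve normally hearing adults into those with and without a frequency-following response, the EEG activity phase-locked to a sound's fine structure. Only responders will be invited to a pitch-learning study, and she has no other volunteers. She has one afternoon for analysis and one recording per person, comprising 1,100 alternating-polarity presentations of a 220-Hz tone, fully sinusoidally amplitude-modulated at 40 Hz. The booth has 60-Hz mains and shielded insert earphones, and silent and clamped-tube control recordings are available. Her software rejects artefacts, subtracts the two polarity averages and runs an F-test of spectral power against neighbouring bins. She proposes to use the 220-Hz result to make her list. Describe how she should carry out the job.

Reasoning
Subtracting the polarity averages preserves activity that follows fine structure and largely cancels the envelope response, so 220 Hz is a legitimate place to look. The list, however, assumes that anyone who follows fine structure will show it at that particular frequency.

That could fail in a healthy listener. On the modest experimental evidence available, the scalp response sums several generators with different delays. Two comparable sources about 2.3 milliseconds apart would nearly cancel at 220 Hz, and the frequencies of such dips vary between people. With only 1,100 presentations, even partial cancellation could exclude an irreplaceable volunteer.

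The existing recording offers a way around this. Full modulation at 40 Hz puts sidebands at 180 and 260 Hz, each with half the carrier's amplitude. Both reverse with polarity, so responses to them survive subtraction and count as fine-structure following. The carrier will probably be strongest in many listeners, but someone with a dip there could still show a sideband response.

The sidebands are not equally usable. The lower one coincides with the third mains harmonic, which subtraction need not remove, so a peak there is ambiguous. The upper one is clear of both 240 and 300 Hz. Including it costs a slightly stricter threshold and little time, which seems a good trade, although it may rescue nobody in a sample of twelve.

False positives from earphone leakage would also survive subtraction, but shielding makes them unlikely and the clamped tube tests for them. Cochlear microphonic escapes that control, though it is usually small in scalp recordings at moderate levels. Wrongful exclusion looks like the greater risk.

She should therefore reject artefacts, subtract the averages and test both 220 and 260 Hz at 0.025 each, fixing this rule beforehand and keeping stimulus frequencies and mains harmonics out of the noise bins. A peak should count only if the same analysis shows no comparable peak in the control recordings. Anyone passing at either frequency should be invited, with the remainder recorded as having no response detected in this session.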